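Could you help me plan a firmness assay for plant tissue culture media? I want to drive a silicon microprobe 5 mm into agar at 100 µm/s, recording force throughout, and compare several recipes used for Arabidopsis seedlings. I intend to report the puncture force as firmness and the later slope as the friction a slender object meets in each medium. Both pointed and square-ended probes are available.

Take the thin, pointed probe, and look at how it breaks the gel before you call the slope friction. Sharp, thin polyimide tips cut straight cracks at nearly unchanging force. Flat ones open cones, and force grows to about ten times as much even though less shaft is buried.

This is established for shanks about 90 µm wide going 1.5 mm into 0.6% agarose at 50 µm/s. Your probe, gel, depth and speed all differ, and results are mixed across labs. Friction is also a serious candidate for you: lubrication can lower a silicon probe's peak force roughly eightfold. Even a sharp probe's force can rise about fivefold over 6 mm of agar, so don't predict force from tip shape alone.

Do the following for each recipe.

1. Record several insertions to 5 mm at 100 µm/s, each in untouched gel, and keep recording during withdrawal.
2. Repeat on camera with DiI at 2 mg/mL in ethanol, which marks cracks within seconds. Set the images aside if the forces differ from those without dye.
3. If the cracks are conical, move to a sharper or thinner probe, remembering that thin shanks buckle more readily. If they are straight, keep the probe.
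4. If removal takes a substantial pull, or force rises with no cones, try a lubricant and film again, because lubrication might alter the crack too.

A sustained pull during withdrawal does indicate friction or adhesion, since gel compressed ahead would push the probe outward. A weak pull doesn't rule out friction on the way in, and crack shape doesn't identify what carries the load.

Compare all the recipes with the same probe and surface treatment, report the slope as insertion resistance, and give crack shape and withdrawal force alongside it.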